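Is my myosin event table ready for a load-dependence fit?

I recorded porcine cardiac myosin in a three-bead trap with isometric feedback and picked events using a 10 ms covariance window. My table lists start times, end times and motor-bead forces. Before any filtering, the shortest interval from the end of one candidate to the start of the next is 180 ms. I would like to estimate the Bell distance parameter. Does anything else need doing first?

Best answer: A rushed fit would underestimate your rates if it ignored the attachments too brief to detect. The ordinary dead-time correction handles that, and your event boundaries can stay as they are.

With feedback data, it is worth asking whether momentary covariance spikes have cut single attachments into pieces. That leaves neighbors separated by less than twice the window, with motor-bead force remaining away from baseline between them. Such pairs must be joined before filtering, or detachment looks too fast. Your limit would be 20 ms, and your smallest unfiltered gap is nine times that, so there is nothing to join. Stretching the limit would only combine separate attachments.

Go ahead and exclude events under 20 ms. Check that each force is averaged with 2 ms trimmed from both ends, and that the relaxed baseline after detachment has been subtracted. Then fit k(F) = k₀ exp(−Fd/kBT), taking resisting force as positive, by maximum likelihood. With durations t in seconds, each event contributes the density k(F) exp[−k(F)(t − 0.020)]. The fitted d is your distance parameter.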